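Growing Arabidopsis seedlings on agar plates is meant to reveal faults in root development. Yet a mutant mildly short of the hormone auxin can look almost normal lying flat in constant light. Upright plates, given three dark days and then four light ones, expose wandering roots and degenerating tips. Nobody knows why.

Tossing a beetle into the air is meant to reveal whether it can fly. Dormant darkling beetles may ignore this, yet take off from a wet tile surrounded by water, probably because they now have a reason to leave.

In both cases, the routine test asks too little to expose what is there.

**Exercise**

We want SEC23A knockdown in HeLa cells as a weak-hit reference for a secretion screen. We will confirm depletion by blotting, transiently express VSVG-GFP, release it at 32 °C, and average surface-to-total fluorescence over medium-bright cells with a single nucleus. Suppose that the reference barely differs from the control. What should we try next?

**Solution**

The medium-bright cells correspond to the flat plate and the toss, since they face only modest demand for export. Heavy cargo load corresponds to the upright plate and the wet tile. The average will understate the defect, and we might abandon a usable reference. Unlike those challenges, ours needs no new apparatus, because the excluded cells already experience it.

Expect SEC23A knockdown to inhibit transport by about 30% in high expressers, against about 10% in others, probably because SEC23B suffices for smaller loads. Restore the healthy bright cells, reimaging if they saturate the detector. Provisionally call the brightest fifth of controls high, halve the remainder into low and medium, and use those boundaries throughout each replicate. Report the ratio of knockdown to control median transport for each class, and judge the reference by the high one.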